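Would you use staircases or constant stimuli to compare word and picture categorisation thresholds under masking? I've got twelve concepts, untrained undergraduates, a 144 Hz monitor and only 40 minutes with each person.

I'd use constant stimuli. At 144 Hz, timing moves in 6.9 ms steps, which is coarse for a staircase, and early lapses by untrained observers can send one astray. You also get both full curves, which matters because words and pictures may differ in slope.

Hold the target at two frames and vary target-to-mask onset over about six values, starting with 2, 4, 6, 8, 12 and 20 frames. With two response categories, 48 trials per level per format gives 576 trials and four repeats of each concept per cell. At 2.5 seconds each, that's 24 minutes, leaving time for instructions, practice and breaks. Randomise intervals within short blocks, alternating format and counterbalancing the order.

Show everyone all 24 stimuli unmasked first, then give about 30 practice trials, since learning is rapid with so few items. Fit 75% thresholds with a small lapse rate, which the longest interval helps to estimate. Pilot on four people to check that both curves span chance to ceiling, lowering contrast if two frames is too easy. Use one mask containing both letter and picture fragments, remembering that the threshold difference still depends on that choice.

If your pilots differ too much for one range, switch to interleaved QUEST+ runs restricted to whole frames, with about 120 trials per format.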